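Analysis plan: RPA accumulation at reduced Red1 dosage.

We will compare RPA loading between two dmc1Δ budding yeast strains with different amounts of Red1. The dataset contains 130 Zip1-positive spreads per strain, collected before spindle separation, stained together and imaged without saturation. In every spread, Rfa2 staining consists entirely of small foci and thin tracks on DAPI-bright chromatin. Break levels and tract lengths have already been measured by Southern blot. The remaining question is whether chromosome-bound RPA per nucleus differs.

Total Rfa2 fluorescence reflects chromosome-bound RPA only insofar as the signal lies on chromosomes. That condition fails when meiotic spreads contain large RPA clumps in DAPI-poor regions. Such clumps occur even in nonresecting rad50S cells and can become more frequent with less Red1, so they require separate scoring when present.

Here, all staining in both strains is in foci and tracks on chromatin. We will therefore use ordinary whole-nucleus intensity without further masking.

An analyst blind to genotype will outline each spread and measure background in a nearby empty area. Signal will be calculated as summed Rfa2 intensity minus the product of outline area and background per pixel. All intact nuclei meeting the staging criteria will be included. We will plot the distribution for each strain, summarize each culture by its median, and treat independent cultures as the replicates.

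The outcome will be reported as relative RPA loading per nucleus. Because loading depends on both the number and length of tracts, we will interpret it alongside the existing blots.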